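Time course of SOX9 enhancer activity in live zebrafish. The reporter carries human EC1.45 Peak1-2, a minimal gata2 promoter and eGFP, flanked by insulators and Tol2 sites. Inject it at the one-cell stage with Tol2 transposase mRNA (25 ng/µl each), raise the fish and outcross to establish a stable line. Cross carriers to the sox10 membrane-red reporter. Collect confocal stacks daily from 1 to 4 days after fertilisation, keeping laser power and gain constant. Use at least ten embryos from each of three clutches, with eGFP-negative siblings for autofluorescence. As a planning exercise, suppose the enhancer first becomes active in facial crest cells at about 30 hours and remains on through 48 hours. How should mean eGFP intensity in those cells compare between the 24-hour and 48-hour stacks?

Let's draw the timeline first. At 24 hours we are six hours ahead of enhancer activation, so the red-labelled facial crest should contain essentially no enhancer-driven eGFP. By 48 hours we have had about eighteen hours of transcription. eGFP matures within roughly an hour or so and is fairly stable, so there is ample time for signal to build.

Could the insertion site mislead us? Tol2 lands largely at random, and a neighbouring enhancer could switch on the minimal promoter early, or local chromatin could silence it. To erase our difference, though, we would need either near-complete silencing or ectopic expression in these same cells at 24 hours that rivals the later signal. The flanking insulators make both less likely, and a silent line would be noticed during screening. A change in overall brightness is more plausible, but it would affect both stacks without reversing their order. An independent founder would help confirm the anatomical pattern, since three clutches from one line share its insertion.

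We might also wonder whether cell division and thicker tissue dim the later image. They will somewhat, but continued synthesis in fairly superficial cells should comfortably outweigh that against a baseline near zero.

So we expect mean eGFP in facial crest to be clearly higher at 48 hours, with the 24-hour value at or near that of eGFP-negative siblings. We should outline cells using the red channel and report the background-subtracted difference, because a fold change over almost nothing is unstable.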